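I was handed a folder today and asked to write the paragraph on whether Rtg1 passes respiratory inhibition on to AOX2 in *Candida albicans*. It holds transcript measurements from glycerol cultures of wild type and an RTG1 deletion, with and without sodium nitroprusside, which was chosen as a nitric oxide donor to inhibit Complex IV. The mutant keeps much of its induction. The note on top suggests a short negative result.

I can't write that yet. Nitroprusside may release cyanide, which induces AOX2 through Zcf2 apparently regardless of respiration and could conceal Rtg1's role. I need antimycin A and rotenone time courses in both strains. For each compound, I'll divide the mutant's treated-minus-untreated difference by the wild type's, on a linear scale. Small fractions with both would implicate Rtg1. I'll also give nitroprusside to cells lacking Complex IV. Any rise above their own baseline points to another route. Until then, my paragraph can speak only about nitroprusside.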